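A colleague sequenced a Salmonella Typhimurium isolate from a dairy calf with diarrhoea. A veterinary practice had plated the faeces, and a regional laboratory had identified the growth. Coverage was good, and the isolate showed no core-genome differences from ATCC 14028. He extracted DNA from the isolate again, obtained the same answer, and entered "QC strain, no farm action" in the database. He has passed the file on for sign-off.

The entry should not be signed off yet. It assumes that a farm strain would have diverged from the control, but descendants of ATCC 14028 occur in livestock, people, produce and rivers, and many match stocks exactly. Stocks themselves commonly differ by a few SNPs. The second sequence confirms the isolate's identity, but a contaminant introduced during plating would also give the same answer twice.

The file needs the following work.

1. Reopen all three explanations: contamination or mix-up, infection originating in a laboratory, and infection from feed, animals or the environment.
2. Ask the practice, the regional laboratory and our own staff which controls they actually use and on which days. This matters most. Contamination is unlikely where the strain is absent, and more plausible if it was handled manually alongside the specimen.
3. Compare the whole assembly with the reference and other cluster members, excluding contaminating DNA and sequencing controls. Engineered transposons or markers indicate laboratory origin. Newly acquired natural plasmids or prophages favour time outside, without proving it. Most genomes of either origin have neither.
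4. Review the sources, dates and places of the other cluster members, and confirm important details with submitters. Recovery by independent laboratories that do not use the strain supports real circulation, although similarity alone cannot link two farms.
5. Ask about feed, water and new animals, and whether farm workers or their households do laboratory work, attend practical classes or transport biological waste.
6. Send fresh faeces to an independent laboratory. Failing that, reculture the original specimen.

Contamination may still prove to be the answer. Until independent evidence points to it, the calf remains a provisional case, and the entry should read: "The isolate belongs to a lineage found in laboratory stocks and real infections, and its source is unresolved."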